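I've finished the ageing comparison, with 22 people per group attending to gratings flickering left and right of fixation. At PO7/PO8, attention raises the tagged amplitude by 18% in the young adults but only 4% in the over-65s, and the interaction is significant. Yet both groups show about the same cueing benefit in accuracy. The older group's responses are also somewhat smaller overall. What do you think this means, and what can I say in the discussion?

The most defensible reading is that attention modulates the early visual response less in your older group, at these electrodes, while they still use the cue effectively. Those findings are compatible, because the SSVEP reflects sustained sensory gain, whereas accuracy also depends on later selection and decision processes.

I'd check the smaller responses first. Pure scaling, from anatomy for example, would leave a percentage unchanged, but measured amplitude includes noise, which compresses modulation in weak signals. Recompute after correcting for noise in neighbouring frequency bins, and compare subgroups matched on signal-to-noise ratio. If both groups are well above the floor, it is unlikely to explain 18% versus 4%. Also make sure the interaction holds on log amplitudes or a normalised index, since scaling alone can produce one in microvolts.

Next, look at each group's attended, ignored and difference maps, as older adults' responses may peak away from PO7/PO8. The attention effect can also lie away from the response peak, even ipsilateral to the grating, so choosing each person's strongest electrodes could still miss it. Whether its location changes with age is uncertain, so run cluster-based permutation tests over all electrodes on attended minus ignored, within and between groups, keeping the gratings separate and correcting for the several tests. A clear effect elsewhere in the older group could mean their modulation is distributed differently, without being weaker overall.

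Compare horizontal EOG too, because young adults glancing towards the cued grating would inflate their effect. Finally, split the epoch into early and late halves, since slower orienting can look like weaker gain.

If the reduction survives, you could write: "Attentional modulation of the steady-state response was reduced in older adults, despite a similar cueing benefit in accuracy. This is consistent with an age-related reduction in sustained sensory gain, with performance possibly supported by later stages of selection."

Give confidence intervals for the 4% and for the group difference in cueing benefit. With 22 per group you could easily miss a moderate behavioural difference, particularly near ceiling, so check reaction times as well. I wouldn't claim that modulation is absent or that you have shown compensation. If you have enough target trials, the target-locked P3 offers an exploratory look at later processing. The natural follow-up is to match difficulty individually and add a neutral cue, which would separate weaker enhancement from weaker suppression.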